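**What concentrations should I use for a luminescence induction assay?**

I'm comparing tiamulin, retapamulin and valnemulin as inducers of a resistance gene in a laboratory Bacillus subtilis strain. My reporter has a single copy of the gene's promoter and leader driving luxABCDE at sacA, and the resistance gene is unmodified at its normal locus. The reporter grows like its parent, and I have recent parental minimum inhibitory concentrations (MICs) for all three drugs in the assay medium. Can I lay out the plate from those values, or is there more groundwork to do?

Most people would start with a dilution series below each parental MIC, and that is the right choice here.

It becomes unreliable when the reporter is attached to the resistance protein itself. Such a tag may leave protection against one pleuromutilin untouched while reducing it severalfold against another. You would then need parent, tagged and knockout MICs on every drug, with doses taken from the tagged strain. Your luciferase is made separately from another locus, and the resistance protein is unmodified, so there is no tag to impair it.

You can run the assay in the ordinary way.

1. Grow the reporter to early exponential phase in the assay medium, and dispense it at equal density into an opaque-walled, clear-bottomed plate.

2. Add twofold dilutions of each drug, from its own parental MIC down to below 1% of that value. Include the low doses, because induction can peak far below the concentration that stops growth.

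3. Include solvent-only reporter wells, medium blanks and the nonluminescent parent for background. Keep the solvent concentration constant.

4. Read luminescence and optical density about every ten minutes for a few hours, with shaking and temperature control.

5. Subtract the backgrounds and divide luminescence by optical density. Divide that value by the solvent control at the same time point to get fold induction.

6. Plot induction beside growth for each drug. Be cautious with strongly inhibited wells, since these drugs block translation and the cells have to make luciferase to give a signal.

7. Repeat with independent cultures on separate days. Compare whole curves, as the three drugs may peak at different fractions of their MICs.

Describe the result as expression driven by the promoter and leader, which is what your construct measures. The parental MICs you already have are enough to lay out the first plate.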